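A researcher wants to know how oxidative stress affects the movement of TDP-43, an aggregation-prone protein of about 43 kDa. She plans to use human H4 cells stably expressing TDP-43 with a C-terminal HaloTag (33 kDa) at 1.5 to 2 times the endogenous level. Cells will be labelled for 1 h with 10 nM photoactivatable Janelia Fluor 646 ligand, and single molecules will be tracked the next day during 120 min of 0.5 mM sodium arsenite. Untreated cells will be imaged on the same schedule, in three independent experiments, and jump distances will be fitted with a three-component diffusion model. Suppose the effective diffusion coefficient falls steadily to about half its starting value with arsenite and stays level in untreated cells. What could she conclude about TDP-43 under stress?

The obvious reading is that arsenite stress progressively reduces the mobility of TDP-43.

The tag could raise a doubt, since it adds 33 kDa to a 43 kDa protein, and extra copies of an aggregation-prone protein might encourage assembly. To undo the result, however, the construct would have to slow over time regardless of stress, or respond only because of its tag. The untreated cells carry the same construct, receive the same illumination and stay level, which excludes the first possibility. The second is unlikely, because HaloTag is a soluble monomer and expression is only modestly raised. Its added mass would lower free diffusion by roughly a sixth, and would do so in both groups from the start.

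The straightforward reading holds: arsenite roughly halves the effective diffusion coefficient of TDP-43 over two hours, as reported by the fusion. The three-component fit can show whether molecules shift into slow or immobile states, although tracking alone does not identify what restrains them.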